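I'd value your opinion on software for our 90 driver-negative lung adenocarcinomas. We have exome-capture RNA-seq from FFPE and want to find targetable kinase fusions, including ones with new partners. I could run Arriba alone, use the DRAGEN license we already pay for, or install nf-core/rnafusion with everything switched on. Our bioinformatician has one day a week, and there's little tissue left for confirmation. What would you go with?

I'd run Arriba plus DRAGEN, assuming your license covers its RNA pipeline. Arriba is good at novel partners and shows retained domains, and DRAGEN adds a second opinion with little upkeep.

1. Pilot about ten samples, including a fusion-positive FFPE reference material.
2. Take calls from either program involving ALK, ROS1, RET, NTRK1/2/3, FGFR1/2/3, BRAF, MET, EGFR or ERBB2, plus the ligand NRG1. Requiring agreement loses weak FFPE calls.
3. Prioritize in-frame events with about three or more unique reads that retain the kinase domain (the EGF-like domain for NRG1), and inspect them in IGV. Review known fusions at any count.
4. In negative cases, search Arriba's discarded calls and look for excess 3' expression of those kinases. Check MET exon 14 skipping separately, since fusion callers generally miss it.
5. Save confirmation for novel or borderline actionable hits, using leftover RNA before cutting tissue. RT-PCR products under 150 bp work best, while an anchored multiplex panel is better when the partner is unknown.

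Arriba alone is reasonable if DRAGEN would take more than a couple of days to set up. I'd choose nf-core/rnafusion only if you already run Nextflow, and then with two callers, because switching everything on yields more candidates than you have time or tissue to check.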